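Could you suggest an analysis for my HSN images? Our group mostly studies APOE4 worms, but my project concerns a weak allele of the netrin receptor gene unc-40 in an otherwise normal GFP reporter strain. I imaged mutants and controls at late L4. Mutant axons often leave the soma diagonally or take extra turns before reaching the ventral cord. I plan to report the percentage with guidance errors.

A crooked HSN axon can arise during outgrowth or during adulthood, and timing separates the two. In APOE4 worms, bends that accumulate after a normal L4 stage track egg-laying failure and should be scored as age-related dysmorphia. Yours are already present at L4, in a guidance receptor mutant, so go ahead as planned.

Hide the genotypes, learn the normal routes from separate control images, and divide misrouted axons by all axons scored. Compare the strains with a chi-squared test, and report the percentages as the penetrance of guidance errors.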